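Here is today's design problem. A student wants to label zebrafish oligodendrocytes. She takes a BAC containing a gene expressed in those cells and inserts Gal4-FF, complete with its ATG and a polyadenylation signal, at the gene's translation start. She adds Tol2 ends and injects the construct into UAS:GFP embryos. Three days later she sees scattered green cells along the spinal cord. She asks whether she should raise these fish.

Some of you will remember that Gal4-FF can sink a small screen. Recall the conditions, though. That happens in gene traps where Gal4 has no start codon and must be translated as part of the trapped protein. A weak activator, made in modest amounts and carrying a fusion partner, probably falls short of detection. For that design, you would start with Gal4-VP16 and compare anything weaker against it before raising founders.

Now look at where translation begins in her construct. It begins at Gal4-FF's own ATG. She is making the free protein, and Gal4-FF works well that way. She has no reason to rebuild the BAC or add an activator comparison.

So yes, she should raise them. Scattered cells are what you expect after injection, because these animals are mosaic. She picks healthy larvae with good expression in the right place, grows them up, and crosses them to UAS:GFP fish. Then she keeps offspring from several independent founders and checks their patterns against an oligodendrocyte marker, since insertion sites can influence expression.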